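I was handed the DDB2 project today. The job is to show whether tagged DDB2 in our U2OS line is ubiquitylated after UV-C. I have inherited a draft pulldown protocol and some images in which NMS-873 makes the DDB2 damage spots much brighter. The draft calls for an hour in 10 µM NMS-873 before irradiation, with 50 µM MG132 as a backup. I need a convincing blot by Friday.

The smear I want forms when the ligase rapidly spends free ubiquitin on DDB2. An hour with either drug probably leaves much of that ubiquitin stuck on other proteins, so I could erase the signal I meant to preserve. Those bright spots only tell me that DDB2 is present. It could be barely modified.

I will start drug-free, give 30 J/m² and harvest at 5, 15 and 30 minutes, with denaturing lysis and nuclease to recover bound DDB2.

Other groups have had mixed outcomes, so I should check the drug in our line. At 15 minutes I will compare vehicle, the hour of NMS-873 and addition straight after UV. That last idea is untested and stays only if it beats vehicle. Each gets a no-UV partner. I will divide ubiquitin by pulled-down DDB2 and set no-UV vehicle to one.

I also want XPC and free ubiquitin blots. If modified XPC and free ubiquitin both drop, I will have some support for depletion, which is otherwise just my working explanation.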